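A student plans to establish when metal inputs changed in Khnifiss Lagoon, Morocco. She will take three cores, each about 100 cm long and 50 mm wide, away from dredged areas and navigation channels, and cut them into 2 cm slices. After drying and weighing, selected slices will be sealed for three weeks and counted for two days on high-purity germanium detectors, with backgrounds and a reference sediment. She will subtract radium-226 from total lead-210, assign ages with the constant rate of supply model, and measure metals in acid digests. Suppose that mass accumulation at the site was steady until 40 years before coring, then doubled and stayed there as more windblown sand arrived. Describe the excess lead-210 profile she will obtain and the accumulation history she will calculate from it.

The model allows sedimentation to vary provided that excess lead-210 supply stays steady. Could irregular supply or disturbance spoil the ages? Sand carries little excess lead-210, so it mainly dilutes the fallout, and yearly fluctuations largely average out within slices. Her sites avoid the obvious disturbances, three cores would expose local reworking, and shallow burrowing would only round off the transition.

Against cumulative dry mass, excess activity will therefore fall exponentially to about 29% of its surface value at the 40-year horizon (1.8 half-lives). Just below, it will roughly double, then decline twice as steeply on a logarithmic plot. She will calculate steady accumulation that doubled about 40 years before coring and stayed there.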